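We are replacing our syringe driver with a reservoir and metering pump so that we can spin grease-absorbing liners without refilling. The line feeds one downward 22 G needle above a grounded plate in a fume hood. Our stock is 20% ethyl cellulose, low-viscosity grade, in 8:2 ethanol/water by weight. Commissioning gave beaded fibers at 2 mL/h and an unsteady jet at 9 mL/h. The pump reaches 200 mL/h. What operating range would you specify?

Try 100–150 mL/h before specifying anything. A limit below 9 mL/h would exclude the range where this solution becomes stable again. Check the pump's pressure rating, then step through 30, 60, 100, and 150 mL/h, tolerating intermittent jetting along the way. The cone should sink into the needle as the jet becomes continuous. Despite the flow, expect separate, porous microfibers without beads, more consistent than slow feeding gives. These rates rest on one apparatus, so specify the fastest that repeatedly runs steadily and passes microscopy on yours.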